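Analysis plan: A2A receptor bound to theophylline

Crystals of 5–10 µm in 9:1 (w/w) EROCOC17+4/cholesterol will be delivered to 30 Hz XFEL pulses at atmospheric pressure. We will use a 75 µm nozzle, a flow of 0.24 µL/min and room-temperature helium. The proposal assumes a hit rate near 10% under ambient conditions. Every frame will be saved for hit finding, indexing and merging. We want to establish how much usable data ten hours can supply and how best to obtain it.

The injector will be insulated and held at 4 °C. In this system, conventional operation at 20 °C delivers little more than half as many indexed patterns in the same time.

Throughput will be calculated as indexed patterns divided by all collected frames. Indexed patterns per hit will serve only as a diagnostic, since that ratio declines on cooling while throughput rises. The suspected cause of the decline is multiple crystals in a shot. We will examine unindexed hits and, where overlaps predominate, attempt multi-lattice indexing ahead of dilution.

Time estimates will rest on merged data. Ten cold hours should provide about as many reflection measurements as thirteen warm hours, at the same resolution. Consecutive patterns sharing an orientation will be removed, as lumps in the stream may be exposed more than once. We will not assign the gain to a single mechanism, because the contributions of greater stream width and longer residence in the beam are unresolved.

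Sharp lipid rings will trigger a return to 20 °C. Irregular flow alone is expected, and collection will continue through it at 4 °C.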